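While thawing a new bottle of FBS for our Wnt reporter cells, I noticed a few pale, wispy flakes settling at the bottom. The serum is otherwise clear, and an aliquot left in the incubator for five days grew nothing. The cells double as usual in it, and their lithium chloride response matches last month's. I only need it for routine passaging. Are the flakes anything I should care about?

No, carry on using it. The flakes are almost certainly fibrin or lipoprotein that came out of solution during freezing and thawing, which is common and harmless. Clear serum, a clean five-day incubation and normal cell behaviour give you no reason to suspect the bottle.

- If the flakes bother you, let them settle and pipette from above, or spin at about 400 × g for five minutes.
- If you filter, do so after diluting into medium, because neat serum clogs membranes.
- To get fewer next time, thaw overnight at 4 °C, swirl gently and avoid long spells at 37 °C.

While the bottle is thawed, mix it and freeze whatever you won't use within a month in 50 mL tubes, leaving room for expansion.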